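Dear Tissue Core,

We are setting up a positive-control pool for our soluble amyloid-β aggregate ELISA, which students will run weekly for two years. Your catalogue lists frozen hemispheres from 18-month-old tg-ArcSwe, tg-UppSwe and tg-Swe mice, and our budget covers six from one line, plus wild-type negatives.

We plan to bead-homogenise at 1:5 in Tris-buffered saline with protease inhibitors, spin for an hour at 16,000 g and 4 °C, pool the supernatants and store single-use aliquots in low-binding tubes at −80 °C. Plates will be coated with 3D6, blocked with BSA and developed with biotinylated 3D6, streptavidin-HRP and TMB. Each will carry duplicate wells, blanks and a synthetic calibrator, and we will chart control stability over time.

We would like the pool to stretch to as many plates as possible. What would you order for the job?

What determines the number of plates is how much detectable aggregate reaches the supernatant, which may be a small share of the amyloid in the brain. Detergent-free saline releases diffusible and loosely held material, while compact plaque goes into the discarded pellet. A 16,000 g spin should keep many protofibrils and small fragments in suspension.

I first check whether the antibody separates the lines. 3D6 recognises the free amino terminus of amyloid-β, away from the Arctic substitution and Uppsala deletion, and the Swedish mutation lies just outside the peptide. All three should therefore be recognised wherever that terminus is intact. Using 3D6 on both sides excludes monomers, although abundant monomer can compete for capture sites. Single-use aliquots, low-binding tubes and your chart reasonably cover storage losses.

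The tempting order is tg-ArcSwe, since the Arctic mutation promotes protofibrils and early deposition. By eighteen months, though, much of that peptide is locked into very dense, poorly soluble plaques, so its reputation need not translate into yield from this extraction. The better question is which line has deposits that beads can disperse into pieces too small to pellet at 16,000 g. Reasoning points to loose plaques, but cannot say which mouse has them or whether that outweighs total burden. That part had to be measured experimentally. Tg-Swe also forms dense plaques, whereas aged tg-UppSwe has diffuse ones and, despite much less total amyloid-β, tends to give the highest 3D6/3D6 signal in this fraction. The evidence is narrow, and plaque dispersal is only the probable cause.

I would choose tg-UppSwe, starting with one hemisphere and a wild-type negative. Prepare them as planned, freeze and thaw an aliquot, and assay twofold dilutions. Multiply the supernatant volume by the dilution factor giving a mid-curve signal, then by six. If that comfortably covers duplicate wells on about 104 plates, with wild type near blank, buy the other five. If it falls short, the expected yield has not carried over to your preparation, and you still have most of the budget to reconsider.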